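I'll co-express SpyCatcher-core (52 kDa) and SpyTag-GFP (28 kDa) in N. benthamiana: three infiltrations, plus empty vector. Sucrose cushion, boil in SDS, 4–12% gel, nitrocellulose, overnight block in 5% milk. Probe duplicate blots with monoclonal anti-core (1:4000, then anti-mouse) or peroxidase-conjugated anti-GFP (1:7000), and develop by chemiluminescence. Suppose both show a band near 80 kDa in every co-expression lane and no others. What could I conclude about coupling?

Follow a core subunit through your procedure. It spends days alongside SpyTag-GFP in the leaf, and remains reactive during extraction and the spin, so some coupling could happen after lysis. Days at cellular concentrations give much more opportunity than hours in diluted extract, so most probably happens in the plant. This affects only a claim about timing, which you could test by extracting with excess free SpyTag peptide.

On the cushion, particle-bound GFP travels down while free GFP stays above. The missing 28 kDa band therefore doesn't mean that all the GFP was used. Uncoupled core within particles does travel down, however, and should appear at 52 kDa.

Boiling in SDS then separates noncovalent partners while leaving the isopeptide bond intact. A core dimer would run near 104 kDa and lack GFP, so it can't explain a band of the summed mass recognised by both antibodies.

With blank empty-vector lanes, you can conclude that the two proteins couple covalently and reproducibly. The absence of a 52 kDa band indicates that most of the recovered core is coupled, within the blot's detection limit, although it doesn't establish 100% occupancy.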